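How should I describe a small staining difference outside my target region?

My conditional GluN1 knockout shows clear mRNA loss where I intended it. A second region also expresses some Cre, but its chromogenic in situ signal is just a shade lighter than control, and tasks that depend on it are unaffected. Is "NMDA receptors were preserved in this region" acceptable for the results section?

That sentence goes beyond your data, since something like half of those neurons could lack NMDA currents. Cre deletes in individual cells, the color reaction is nonlinear, and stained cells probably obscure empty neighbors. The intact cells may be enough for your tasks, too. Evidence on the size of this effect is sparse, so your line needs its own count.

Take slices from several knockouts and floxed controls at the age you tested behavior. Record spontaneous currents near −77 mV without magnesium, with 15 µM glycine and GABA blockers. Wash in 20 µM NBQX. A cell is positive if slow events remain and then disappear in 50 µM D-AP5. It is negative if it had only fast events and NBQX removed them. Essentially every control cell should be positive. Report negatives over cells tested, the animal count and an exact binomial interval, allowing for clustering within animals.

If you cannot record, write: "GluN1 signal was slightly reduced, consistent with mosaic deletion. Many neurons may lack functional NMDA receptors, which we did not test." Describe the preserved task performance separately.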